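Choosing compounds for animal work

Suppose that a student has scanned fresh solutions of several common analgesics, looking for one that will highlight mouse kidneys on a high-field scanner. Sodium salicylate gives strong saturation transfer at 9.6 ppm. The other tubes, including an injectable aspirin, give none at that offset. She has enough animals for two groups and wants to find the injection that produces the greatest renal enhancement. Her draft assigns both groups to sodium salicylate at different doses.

A phantom ranks molecules as they leave the bottle, whereas an animal also transforms and distributes them. Esterases uncover aspirin's phenolic proton within minutes of injection, so its initial silence costs little. Given as the DL-lysine salt, it can enhance mouse kidneys sooner and about three times as strongly as sodium salicylate. Weaker albumin binding may improve its delivery, although that explanation is untested.

The student should therefore assign one group to each compound. After establishing tolerability, she should give 100 µL of a fresh 300 mM solution intravenously. Each session needs a B0 map, an unsaturated reference and preinjection images, followed by 60–70 minutes of alternating ±9.6 ppm acquisitions (6 µT, 3 seconds, repetition time 10 seconds). Enhancement is one minus the ratio of the +9.6 ppm signal to the reference, less its preinjection average.

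The smoothed curves should be compared at 30–40 minutes, because both are nearly flat in the first few minutes. The expected ratio is only loosely established, and her two groups will show whether it holds.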